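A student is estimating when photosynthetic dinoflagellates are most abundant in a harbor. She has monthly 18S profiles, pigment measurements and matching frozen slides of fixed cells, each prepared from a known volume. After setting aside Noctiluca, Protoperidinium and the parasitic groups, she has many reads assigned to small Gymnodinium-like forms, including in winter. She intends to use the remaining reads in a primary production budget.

**Why might the remaining reads misrepresent the producers?**

Removing familiar heterotrophs leaves any colorless cells that were classified with pigmented relatives. Small Gymnodinium-like forms include both kinds, so the winter reads could belong to grazers. Cryptophytes apparently pose the same problem even after the heterotrophs CRY1 and Goniomonas are removed.

**What should supply her seasonal curve?**

She should use cells scored for plastids on every date. After confirming that known phototrophs still fluoresce following storage, she should identify dinoflagellates by shape and DAPI-stained nuclei, then score chloroplast autofluorescence, distinguishing plastids from swallowed prey. Concentration equals plastid-bearing cells counted divided by the water volume represented by the examined fields. Colorless cells and reads get separate lines. A single correction factor would fail because the pigmented share varies seasonally.

**How can she tell whether hidden heterotrophs matter here?**

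The cryptophyte evidence is narrow and cannot establish the error in a harbor. She should look for read peaks with many colorless cells but little matching pigment, remembering that gene copy number and other taxa also shift read shares.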